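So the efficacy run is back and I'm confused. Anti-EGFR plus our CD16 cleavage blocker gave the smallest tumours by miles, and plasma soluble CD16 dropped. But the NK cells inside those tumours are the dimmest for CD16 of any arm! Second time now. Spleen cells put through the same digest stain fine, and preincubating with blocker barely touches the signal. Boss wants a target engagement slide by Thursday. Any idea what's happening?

My best bet is that the blocker works and the tumour is the wrong place to look. CD16 there can fall despite blocked shedding, possibly through TGF-β or because receptor bound to anti-EGFR is internalised and degraded. The mechanism is unproven. Bound IgG can also mask it, particularly from 3G8. Your controls miss all of these. Less likely, the responding tumours have recruited or expanded a CD16-low NK population.

Stain blood NK cells instead, gating without CD16. Confirm that anti-EGFR alone lowers the percentage positive relative to isotype, then test whether the blocker prevents that loss.

If you have tumour cells left, compare surface with total CD16 after permeabilisation, using a clone that tolerates bound IgG. Recovery with that clone alone means masking, while recovery after permeabilisation means internalisation. Low total signal could be degradation, reduced synthesis or different cells, so check NK subsets and counts per milligram in your existing data.

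Otherwise, coculture NK cells with EGFR-positive targets for four hours and overnight, with neither drug, each alone and both. Stain the same way and measure supernatant CD16. Include a brief PMA stimulation with and without blocker to show cleavage protection directly.

For Thursday, lead with blood NK CD16 if you can get it, and the plasma soluble CD16 drop, after checking that spiked blocker doesn't interfere with that assay. Add the PMA result if it's ready, and show tumour size as efficacy. Include the dim staining as reproducible, with mechanism under test. Next study, bleed at endpoint and also sample 24 to 48 hours after the first dose, before tumours diverge.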